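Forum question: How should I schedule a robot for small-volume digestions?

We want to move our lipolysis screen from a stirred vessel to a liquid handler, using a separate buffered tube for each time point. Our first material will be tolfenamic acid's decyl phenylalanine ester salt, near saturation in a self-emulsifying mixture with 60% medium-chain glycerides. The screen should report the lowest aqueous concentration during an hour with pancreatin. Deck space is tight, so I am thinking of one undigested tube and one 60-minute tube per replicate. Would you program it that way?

Best answer: Add a tube stopped about 5 minutes after enzyme, and include a 15-minute tube as well while you establish the timing.

In fasted medium at pH 6.5 and 37 °C, this salt disperses well from a lipid-rich, medium-chain formulation, then moves into a dense oil and some precipitate within minutes of pancreatin going in. By an hour, most of the drug is aqueous again. Both of your proposed tubes could read high, and the robot would report a "lowest" concentration far above the real low.

I would set it up like this.

1. Prepare replicate sets of four tubes, for just before enzyme and for 5, 15 and 60 minutes afterwards.
2. Time each tube from its own enzyme addition. Stagger the starts if the arm cannot keep up.
3. Dispense lipase inhibitor as soon as each tube's time is reached. An early tube that keeps digesting in a queue no longer represents its label.
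4. Give every tube the same spin. A workable setting is 9,800 g for 15 minutes at 37 °C.
5. Set the tip height to collect only aqueous phase. The drug-rich oil lies just above the pellet, so aspirating near the bottom can hide the drop.
6. Assay the drug and correct for dilution by enzyme, inhibitor and assay diluent.
7. Compare the four times. If the 5- or 15-minute result is clearly below both ends, your original layout misses a trough.

The timing is not established for other enzyme levels, so use that comparison to see whether 5 minutes suits your miniaturised version. Report the result as the lowest sampled concentration, with its time.

For routine screening, keep three tubes per replicate: pre-enzyme, your chosen early time and 60 minutes. If they will not fit, run fewer formulations per batch.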